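Different cell types often wear the same badge, so a rule that identifies one in a familiar tissue can catch several in another. The markers that pick out dendritic cells in mouse small intestine also collect certain macrophages in the colon. Those macrophages are poor at inducing a particular T cell response, and the dendritic cells get blamed for the weak performance.

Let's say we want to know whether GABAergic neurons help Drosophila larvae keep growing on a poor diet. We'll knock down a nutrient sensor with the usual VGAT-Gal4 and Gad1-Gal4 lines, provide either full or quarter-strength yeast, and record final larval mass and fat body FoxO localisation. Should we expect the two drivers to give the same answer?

Notice that only the badge tells us whom we're manipulating. Our drivers stand where the sorting rule stood, and any other neurons they reach are our macrophages. If those neurons need the sensor, we'll invent or inflate a GABAergic role in coping with poor food.

So we have no grounds to expect agreement, and agreement wouldn't prove a shared site. These lines cover different, only partly GABA-positive sets of larval neurons. VGAT-Gal4 includes the fourteen insulin-producing cells that regulate growth, while Gad1-Gal4 leaves them out. Whether our sensor acts there is unknown, and normal FoxO can't acquit them.

On both diets, then, add a knockdown with Ilp2-Gal4. Also compare VGAT-Gal4 knockdown with and without Ilp2-LexA and LexAop-Gal80, checking that the sensor is restored in those fourteen cells. Complete rescue would point to them, partial rescue to several sites, and no rescue to other neurons, which still needn't be GABAergic.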